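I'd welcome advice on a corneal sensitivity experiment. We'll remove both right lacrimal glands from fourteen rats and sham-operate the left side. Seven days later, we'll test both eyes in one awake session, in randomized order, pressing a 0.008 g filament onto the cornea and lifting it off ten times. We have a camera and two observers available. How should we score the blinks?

Most people would worry about handling stress, but each rat supplies its own control in randomized order, so that shouldn't favour either eye.

I'd think more about the stimulus having two phases, going on and coming off. If an intervention affects two responses differently, a score covering both can be dominated by the wrong one. Plant pathologists see this when a resistance gene reduces yellowing but leaves curling intact, and the overall severity grade barely improves.

Your equivalent of yellowing is the blink under pressure, and what can obscure it is the blink on release. There is also a twist that the plants wouldn't predict. A week after excision, pressure blinks can drop while release blinks become common enough to push the total above sham. The evidence is modest, but you could report hypersensitivity in eyes that respond less to pressure.

So keep the two apart. Get tip and lids in the same shot, and hold consistently, trying one second first. Call it a pressure blink if closure starts during contact, even if it knocks the filament away. Separately log new closures within about half a second of removal, checking against equally long untouched periods. Make the percentage of presses with a pressure blink your primary result, and show release-only and combined scores next to it.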